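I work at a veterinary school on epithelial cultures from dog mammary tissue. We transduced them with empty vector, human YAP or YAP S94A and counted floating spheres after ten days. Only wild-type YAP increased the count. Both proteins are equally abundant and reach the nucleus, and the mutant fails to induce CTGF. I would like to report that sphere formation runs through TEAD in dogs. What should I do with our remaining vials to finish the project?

Spend them on removing TEAD from cells carrying wild-type YAP. So far, you have shown only that the region around serine 94 matters. The substitution also loosens association with serum response factor (SRF), which your abundance and localization controls cannot detect. CTGF responds to both factors. In basal-type mammary cells, S94A can erase sphere formation and IL6 induction even though lowering TEAD boosts them. That evidence is narrow, so dogs need their own test.

1. Measure the canine TEAD paralogs and design hairpins covering all those expressed.
2. Give vector and wild-type YAP cultures either control or TEAD hairpins. Add an SRF arm if cells allow.
3. Verify that CYR61 and ANKRD1 drop, since otherwise the counts cannot answer your question.
4. Subtract vector counts from YAP counts within each background, then divide the knockdown difference by the control difference. Check the raw counts for shifted baselines.

A value near zero in healthy cultures supports your claim, which you should confirm by restoring hairpin-resistant TEAD. Around one or higher argues against it. Anything between suggests partial dependence or incomplete depletion.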